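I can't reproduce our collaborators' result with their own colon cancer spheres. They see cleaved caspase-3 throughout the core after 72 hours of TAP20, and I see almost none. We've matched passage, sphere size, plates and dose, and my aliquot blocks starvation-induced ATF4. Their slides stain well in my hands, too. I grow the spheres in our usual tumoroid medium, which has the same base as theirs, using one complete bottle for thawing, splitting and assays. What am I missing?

My best bet is a ROCK inhibitor in your medium. If one complete bottle serves for thawing, splitting and assays, it probably contains Y-27632, which many labs add only for the first few days after thawing or dissociation. It is there to prevent cell death, and can abolish the core killing that TAP20 otherwise causes in colon cancer spheres. Your ATF4 and staining checks wouldn't reveal this. It may not happen in every culture, so test it directly.

Check the recipe and get your collaborators' full supplement list and feeding schedule. Then split one batch of spheres between your usual medium, yours without Y-27632, their medium, and theirs with 10 µM Y-27632, each with vehicle and TAP20. For the arms without Y-27632, wash it out once spheres have formed, trying about 48 hours before dosing, and check that the vehicle spheres stay healthy and comparably compact. If drug-induced core staining appears on withdrawal and disappears on adding it back, keep a separate assay bottle from then on.

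If there is no ROCK inhibitor, or only their medium works, look next at nutrient supply. Extra glutamine or amino acids, larger volumes and more frequent feeding can all relieve starvation in the core, so copy their volumes and timing exactly. Don't strip out glutamine to force a response, since GCN2 inhibition can either kill or protect glutamine-starved cells. After that, test differences in N-acetylcysteine, B27 and growth factors. Compare central sections throughout, since a glancing cut misses the core.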